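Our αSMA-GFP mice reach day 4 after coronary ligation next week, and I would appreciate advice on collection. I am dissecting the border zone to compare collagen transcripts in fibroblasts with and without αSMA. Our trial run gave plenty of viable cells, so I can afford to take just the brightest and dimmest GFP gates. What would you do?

Early after infarction, a fibroblast can contain αSMA without yet showing GFP. On day 4, expect bright cells to be mostly genuine but around four in five αSMA-positive cells to be dark. Even your dimmest gate will include them, shrinking collagen differences.

That estimate has limited support, so co-stain a day 4 sample and count αSMA-positive cells lacking GFP. If there are many, sort fixed cells by αSMA antibody, confirm RNA quality, and use double-negative fibroblasts as the comparator. Alternatively, move to day 10 after confirming agreement above 90% in both directions.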